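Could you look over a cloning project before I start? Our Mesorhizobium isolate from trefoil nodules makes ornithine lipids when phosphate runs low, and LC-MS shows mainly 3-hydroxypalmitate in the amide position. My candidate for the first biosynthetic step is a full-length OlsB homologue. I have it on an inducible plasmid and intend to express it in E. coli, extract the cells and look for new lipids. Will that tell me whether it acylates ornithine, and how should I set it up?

A search for the mature lipid alone could wrongly score your gene as inactive. OlsB adds only the first chain, so the product to expect is lyso-ornithine lipid. With that on your mass list, your plan is sound.

Living E. coli can hide the activity of adenylating enzymes, such as GH3-like proteins, possibly because the free fatty acid they need is scarce. Those candidates are best screened in lysate with ATP, magnesium, the amino acid and detergent-dispersed fatty acids, both plain and hydroxylated. Yours is an OlsB homologue, however. That family uses acyl-ACP, which growing E. coli supplies continuously, so go ahead in cells.

1. Transform the same host with your construct and with empty vector. Include a known olsB as a positive control if you have one.
2. Grow three independent cultures of each to mid-log phase, induce them, and continue for several hours at 30°C.
3. Harvest equal amounts of cells, keeping a little to check for soluble protein on a gel.
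4. Extract the pellets by the Bligh–Dyer procedure, dry the organic phases and redissolve them for LC-MS.
5. Calculate each neutral product mass as fatty acid plus ornithine minus 18.011. The 3-hydroxypalmitoyl product gives [M+H]⁺ 387.322 or [M−H]⁻ 385.307. Search neighbouring chain lengths too, along with diacylated forms, since host enzymes may add some second chain.
6. Accept a product if it appears reproducibly with your gene, is absent with empty vector and gives ornithine-derived fragments in MS/MS.
7. If your isolate is genetically tractable, delete the gene and check for loss of ornithine lipids in low-phosphate medium, then complement the deletion.

If the E. coli extracts are blank, begin with the ordinary checks on the construct, induction and protein solubility.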